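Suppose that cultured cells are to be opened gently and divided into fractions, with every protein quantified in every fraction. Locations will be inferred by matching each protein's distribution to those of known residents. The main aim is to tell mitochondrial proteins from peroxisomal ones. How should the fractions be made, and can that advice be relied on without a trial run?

Proteins travel with their organelles, so resolution depends on how differently each pair travels. Equilibrium gradients sort by density and pelleting by sedimentation rate, so the better method can change between pairs. That reasoning needs no trial.

The choice itself does. In one gently lysed human line, finely stepped pelleting separates your pair better than 8–18% iodixanol, which still distinguishes them and resolves more overall. Yet labs differ: in mouse liver, pelleting then denser iodixanol succeeds.

Therefore pilot stepped pelleting, and adopt it if both organelles' markers separate reproducibly, including from endoplasmic reticulum, lysosomal and endosomal markers.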